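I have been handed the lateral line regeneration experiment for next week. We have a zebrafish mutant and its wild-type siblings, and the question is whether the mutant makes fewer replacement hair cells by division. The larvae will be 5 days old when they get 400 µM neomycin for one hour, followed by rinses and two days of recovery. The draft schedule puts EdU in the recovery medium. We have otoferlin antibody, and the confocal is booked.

First I need to know when the precursors will copy their DNA, since EdU only marks cells that pass through S phase while it is available. Regeneration begins as hair cells die, and proliferation peaks roughly 12 to 21 hours after acute injury. With a full day of gentamicin, that peak would fall inside the treatment. EdU started at washout could then miss the increase, and I would give it with the drug.

This treatment lasts one hour. The fish will be rinsed and sitting in EdU about half a day before the peak, so the draft schedule is right. I will run it as follows.

1. I will split each genotype into neomycin and mock groups. Both need undamaged controls, because normal growth also produces labeled hair cells.
2. After the hour of treatment, I will rinse all groups thoroughly and move them into 500 µM EdU.
3. I will fix a few larvae per group about an hour later, once dying cells have had time to clear. These give me the starting and surviving hair cell numbers.
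4. At 48 hours, I will fix the rest and stain for EdU, otoferlin and nuclei.
5. I will count total and double-positive hair cells through confocal stacks of the same neuromasts in every fish, averaging per larva.
6. I will subtract each group's mean survivor count from its final totals, giving a measure of regeneration independent of EdU.

Before comparing genotypes, I want to see more labeling in damaged wild types than in mock-treated ones. I will also report starting sizes, since neuromasts tend to grow back to what they were. If the mutant has fewer labeled cells, I will compare one-day and two-day recoveries and stain for cleaved caspase-3, in case new cells are being made and then dying.

The EdU goes in after the rinses, as planned.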